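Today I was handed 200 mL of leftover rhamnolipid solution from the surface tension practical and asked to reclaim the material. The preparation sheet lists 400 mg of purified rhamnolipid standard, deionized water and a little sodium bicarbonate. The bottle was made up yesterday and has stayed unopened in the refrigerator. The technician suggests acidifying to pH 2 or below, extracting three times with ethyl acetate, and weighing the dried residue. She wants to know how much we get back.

Rhamnolipid that leaves the water has not necessarily reached the solvent, because it can be held in a layer between the two. That is a concern with culture supernatants, where proteins and peptides probably build the layer and either too much or too little acid makes it worse. With a minimal-medium supernatant, I would aim for pH 3 and assay the organic phase.

This bottle, though, contains only purified standard, water and bicarbonate. No cells or medium ever went into it, so there is no protein or peptide to build that layer. The acid just needs to neutralize the bicarbonate and protonate the rhamnolipid, and I have no reason to screen pH values.

I will do as the technician suggests. I will add HCl slowly in an open beaker to about pH 2, let any carbon dioxide escape, and extract three times with ethyl acetate, venting the funnel. Then I will pool the upper layers, dry them over sodium sulfate, filter, and evaporate to constant weight in a tared flask. The residue mass divided by 400 mg is the recovery I will report.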